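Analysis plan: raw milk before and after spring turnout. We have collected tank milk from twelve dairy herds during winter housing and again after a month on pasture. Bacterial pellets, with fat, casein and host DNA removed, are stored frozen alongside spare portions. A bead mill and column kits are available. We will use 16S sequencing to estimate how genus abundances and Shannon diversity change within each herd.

Before beating and column purification, pellets will receive lysozyme plus mutanolysin (30 minutes, 37 °C), then proteinase K (30 minutes, 55 °C). Beating alone, however vigorous, can depress Staphylococcus, Streptococcus and diversity while yields look fine.

We will compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s on a digested whole-cell mock containing both genera, Gram-negatives and Corynebacterium, adopting whichever best reproduces its known composition.

Because reports conflict, we will check the digestion's effect against replicate variation using spare portions extracted both ways.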